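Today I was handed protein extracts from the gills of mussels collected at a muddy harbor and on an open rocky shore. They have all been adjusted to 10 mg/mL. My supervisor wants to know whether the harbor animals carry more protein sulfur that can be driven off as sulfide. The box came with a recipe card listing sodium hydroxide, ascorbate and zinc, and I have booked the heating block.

Does anything here need reducing? No, hot alkali frees the sulfide unaided. Ascorbate actually depresses albumin's yield badly in NaOH at 80 °C, for reasons nobody has established, so I am crossing it off the card. I will also swap the hydroxide for trisodium phosphate to get tighter replicates.

Each tube therefore gets 50 µL of extract, 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. The zinc has to be there from the start, or I lose most of my signal. I will shake the capped tubes for 45 minutes at 95 °C, wash the pellets three times in PBS, develop methylene blue and read at 663 nm against standards and blanks treated alike.

I don't know how gill extract behaves, so I need an albumin spike for each site and a time course to confirm that release levels off. My column heading will be "alkali-labile sulfur", since ordinary disulfides contribute too.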